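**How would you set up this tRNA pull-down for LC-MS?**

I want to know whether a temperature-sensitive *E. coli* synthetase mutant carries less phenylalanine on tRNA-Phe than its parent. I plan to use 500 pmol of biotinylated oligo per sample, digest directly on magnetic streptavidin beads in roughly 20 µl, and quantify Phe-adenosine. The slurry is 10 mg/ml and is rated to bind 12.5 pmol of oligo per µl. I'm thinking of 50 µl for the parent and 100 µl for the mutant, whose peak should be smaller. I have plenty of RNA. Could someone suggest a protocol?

The detail that jumps out is the 100 µl for the mutant. Your 50 µl, or 0.5 mg, is already rated for 625 pmol, enough for all the oligo. Doubling it in such a small digest cuts the signal by about 60%, so the mutant would look defective even if it charged normally. Nobody knows whether extra beads impede the enzyme or hold on to the product, and a standard added after bead removal fixes neither.

That penalty is established for your tRNA, but with only one bead product. First split a parent RNA preparation between 50 and 100 µl of slurry, in replicate, and process it like this:

1. Hybridize 250 µg of total RNA with your 500 pmol of oligo in 500 µl of 2× SSC, pH 4.8, at 50°C for an hour.
2. Cool, bind to the beads, wash, and resuspend in 10 µl of that buffer.
3. Add 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate) and leave for ten minutes at room temperature.
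4. Quench for ten minutes with 2.2 µl of 50% trichloroacetic acid, then spin for ten minutes at 21,000 × g.
5. Measure the supernatant, since leftover wash makes its volume vary. Spike a fixed aliquot with internal standard and run the LC-MS.
6. Add the 2′ and 3′ isomer areas, divide by the standard's area, and multiply by supernatant volume over aliquot volume.

Include a tube without RNase and one with an unrelated oligo. Neither should show product.

If the mutant peak is too small, spend your spare RNA. Moving to 500 µg gives around 75% more signal, although going higher has no established benefit. Then run parent and mutant at the same RNA input, both on whichever slurry volume gave more normalized signal.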